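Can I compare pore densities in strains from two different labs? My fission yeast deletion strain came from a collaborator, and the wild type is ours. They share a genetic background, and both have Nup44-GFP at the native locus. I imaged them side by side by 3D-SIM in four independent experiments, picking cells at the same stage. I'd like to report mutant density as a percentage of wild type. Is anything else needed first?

Go ahead and report the percentage. Divide each mutant nucleus's density by the wild-type mean from the same experiment, multiply by 100, and show all four replicates.

An extra baseline becomes necessary when strains differ in the tagged nucleoporin or fluorophore. Different nucleoporins can give different spot counts even when they are equally bright and belong to one subcomplex. Your strains both carry Nup44-GFP, so there is no marker offset to measure, whichever lab built them. Your side-by-side controls already account for shifts between experiments.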